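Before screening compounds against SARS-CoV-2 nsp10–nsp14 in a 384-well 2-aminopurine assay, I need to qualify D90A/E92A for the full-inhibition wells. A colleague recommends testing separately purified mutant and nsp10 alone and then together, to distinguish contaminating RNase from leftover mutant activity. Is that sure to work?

Yes, it will show whether a signal needs both subunits, and an ordinary RNase should reveal itself when its stock is tested alone. It cannot prove that the mutant is catalytic, because trace wild-type nsp14 depends on nsp10 as well.

The check matters because labs get different answers. The mutant yields a slow, nsp10-dependent rise on this reporter in at least one case, whereas FRET and gel measurements elsewhere detect nothing. An active control would narrow your assay window and inflate percent inhibition.

Run a pilot plate at your screening protein and DMSO concentrations. Include enzyme-free wells, the individual subunits, and mutant and wild-type complexes. Read far beyond the wild-type plateau, checking that the enzyme-free wells remain flat.

Repurify any stock that alone produces roughly the mutant mixture's rise. If both proteins are needed, repeat using fresh mutant from equipment that wild type has never touched. Switching readouts won't exclude carryover.

Define full inhibition with enzyme-free wells, and add the mutant as an inactive control only if it matches them within a detection limit set by diluted wild type.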